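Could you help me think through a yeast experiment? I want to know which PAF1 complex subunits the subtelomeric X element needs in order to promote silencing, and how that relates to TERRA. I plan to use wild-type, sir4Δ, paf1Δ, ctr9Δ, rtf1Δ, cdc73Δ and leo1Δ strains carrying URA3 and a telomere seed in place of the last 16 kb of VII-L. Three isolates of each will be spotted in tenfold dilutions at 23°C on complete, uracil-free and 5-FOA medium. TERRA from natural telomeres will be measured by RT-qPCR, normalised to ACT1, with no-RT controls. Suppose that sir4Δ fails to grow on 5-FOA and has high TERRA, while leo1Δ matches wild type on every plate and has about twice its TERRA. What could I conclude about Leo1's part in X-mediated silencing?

The URA3 assay reports on the chromatin surrounding the reporter, so the first question is what lies beside URA3 in these strains. Replacing the last 16 kb of VII-L with URA3 and a telomere seed removes the natural subtelomere, including its X element. This classic construct measures silencing that spreads from Rap1 and Sir proteins on the terminal repeats. Natural ends also have core X, whose ORC and Abf1 sites help establish a different, discontinuous pattern of silencing. A factor needed only for that contribution could be deleted without changing any of these plates.

The sir4Δ control does not close this gap. Sir4 is needed at both truncated and natural ends, so failure on 5-FOA shows that the reporter responds to loss of Sir silencing, without showing any dependence on X.

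The TERRA measurement does come from natural telomeres, but it cannot stand in for the missing test. A twofold rise could reflect more transcription, slower degradation or, at this modest size, partly a fall in ACT1. Because the plates and the RNA describe different chromosome ends, their disagreement also does not show that TERRA can rise at a telomere while silencing there stays intact.

Nothing can therefore be concluded about whether X-mediated silencing needs Leo1. The results would show that Leo1 is dispensable for silencing at truncated VII-L, within the resolution of tenfold spotting, and that its loss roughly doubles TERRA relative to ACT1 at the natural ends assayed. To answer the intended question, place URA3 beside core X at a well-silenced natural end such as XI-L, and build a matched version with X deleted or its ORC and Abf1 sites mutated. Test each deletion in both, measuring URA3 RNA and TERRA from that end. If X needs Leo1, leo1Δ should shrink the silencing advantage of the intact element.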